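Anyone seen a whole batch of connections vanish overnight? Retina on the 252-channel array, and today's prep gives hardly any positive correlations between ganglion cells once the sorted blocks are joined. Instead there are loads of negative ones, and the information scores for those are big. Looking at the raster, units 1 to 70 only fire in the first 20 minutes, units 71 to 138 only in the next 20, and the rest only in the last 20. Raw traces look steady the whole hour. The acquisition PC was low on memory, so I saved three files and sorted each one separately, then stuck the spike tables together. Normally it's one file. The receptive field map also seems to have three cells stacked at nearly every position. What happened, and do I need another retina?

You almost certainly don't need another retina. Sorting the files separately gave each ganglion cell a new ID in each block, so the joined table treats one cell as three, each apparently silent for 40 minutes. That explains the stacked receptive fields too.

Units from different blocks can never fire together, so they come out negatively correlated. Information scores ignore sign, and one unit firing reliably predicts that the other is silent, so those pairs can score highly. Real correlations survive only within blocks. To confirm, analyse just the first 20 minutes with units 1 to 70. The usual positive peaks between neighbours and a normal mosaic should return.

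The best fix is to concatenate the three raw files in order and sort once, on another machine if necessary. Keep the channel order and scaling identical, and avoid copying file headers into the data. SpikeInterface can join recordings without loading them into memory. Exclude a short stretch around each join, and correct the stimulus timestamps for any gaps between files. Expect something nearer 70 units than 200, with most firing throughout the hour.

If you can't re-sort, match units across blocks by their waveform footprint on the array, then check receptive field position, polarity and time course. Don't match on position alone, since different cell types overlap. Merged units should have similar rates and autocorrelograms in each block. Refractory violations won't expose a wrong merge here, because the pieces never overlap in time. For ambiguous units, calculate correlations only within their own block, treating the other periods as missing data.

If the first block alone still lacks positive correlations, check that spike times and bin widths use the same units, then look at its light responses before blaming the tissue. Saving in pieces is fine next time, provided you sort them together. A plot of each unit's firing rate across the session will catch this problem in seconds.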